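Tracer injections are meant to identify cortical neurons that project to lower brain regions. Small injections miss the earliest-born group, so assigning every unlabelled cell to the other class can reverse the apparent birth order.

Similarly, a fluorescent marker is meant to identify cultured cells expressing several premixed plasmids. For unknown reasons, many marked cells fail to express the full set, so output per fully expressing cell is understated. Both methods get credit for coverage they lack.

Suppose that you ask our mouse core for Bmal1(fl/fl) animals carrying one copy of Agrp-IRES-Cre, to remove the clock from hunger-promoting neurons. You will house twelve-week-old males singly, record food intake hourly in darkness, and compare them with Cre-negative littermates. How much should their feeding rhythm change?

Your plan lets a genotype vouch for every target cell. Cells that escape a treatment can sustain their population's job. Here, neurons keeping BMAL1 would correspond to the untraced or partly expressing cells, so feeding could change misleadingly little.

For your driver this is only a suspicion. However, one copy of Crh-IRES-Cre can leave BMAL1 in paraventricular CRH neurons and corticosterone rhythms intact, presumably through incomplete recombination, where two copies remove it. Labs' results are mixed, so have us stain BMAL1 in identified AgRP neurons from one-copy and two-copy floxed mice. If only two suffice, and the insertion spares Agrp function, order Cre/Cre knockouts, plus Cre/Cre; Bmal1(+/+) controls to test for side effects.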